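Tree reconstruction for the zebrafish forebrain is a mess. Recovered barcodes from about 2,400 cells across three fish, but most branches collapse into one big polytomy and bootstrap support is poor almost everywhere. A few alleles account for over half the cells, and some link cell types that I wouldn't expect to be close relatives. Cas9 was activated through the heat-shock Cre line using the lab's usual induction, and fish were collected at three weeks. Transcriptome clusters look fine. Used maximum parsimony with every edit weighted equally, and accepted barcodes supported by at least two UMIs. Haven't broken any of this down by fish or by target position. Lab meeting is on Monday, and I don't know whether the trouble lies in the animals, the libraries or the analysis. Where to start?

Start by splitting the data by fish and target position, which needs no new experiments. My best bet is that common edits arose independently, and equal weighting is treating them as shared ancestry. I'd check these in order.

1. Look for recurrent edits. Any allele found in several fish arose independently, and probably did so within each fish too. Build one tree per animal, downweight edits by how readily they recur, and use a method with irreversible edits, such as Camin-Sokal parsimony or Cassiopeia's solvers.

2. Plot each target's intact, edited and deleted fractions. Deletions spanning several targets erase earlier marks, so code each as one event and treat the lost sites as missing. If these dominate, use a shorter or weaker induction next time. Check whether the lab's usual induction involves repeated heat cycling, which edits more cells but tends to give larger deletions than a single pulse.

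3. Check whether editing finished too early. Dominant alleles that are unique to one fish and span many cell types suggest real, early clones, whose polytomies no algorithm can resolve. Sequence uninduced siblings to test for leak, and induce later if they're clean. If the dominant alleles are instead unedited or barely edited, you need more induction.

4. Test the libraries. Two UMIs can admit ambient RNA from abundant alleles. Remove doublets, then require three to five UMIs and, for a single-copy barcode, about 80% agreement within each cell. If the odd links vanish preferentially, contamination or chimeras were contributing.

For Monday, show allele frequencies per fish, their overlap between fish, the per-target plot, and one tree before and after reweighting. Don't lean heavily on bootstrap values, because with so few targets even a true branch may rest on one edit.

If the trees stay flat, report clones defined by rare, fish-specific alleles and test their cell-type sharing against shuffled labels within each fish. That is still a useful result, and I'd hold off on new animals until you've seen it.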